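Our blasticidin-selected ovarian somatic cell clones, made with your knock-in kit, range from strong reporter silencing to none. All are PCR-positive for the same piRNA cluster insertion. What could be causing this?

Most likely the clones carry different alleles despite sharing a PCR band. One positive junction doesn't exclude partial insertions, donor concatemers or extra random copies, and blasticidin selects only for marker expression. Check both junctions with primers outside the homology arms, sequence a long PCR product across the locus, and measure insert and backbone copy number by qPCR or ddPCR. Keep intact clones whose insert is transcribed antisense to the reporter, since somatic clusters produce piRNAs from one strand.

Next is variation in the reporter assay. If you transfect the reporter, use a low dose and normalize to a cotransfected control lacking the target. If it's integrated, retest with a transient reporter to exclude position effects.

Clones can also be mixed or differ in piRNA pathway activity. Two populations by flow cytometry with an integrated reporter would justify recloning. Low Piwi or elevated mdg1 or gypsy RNA indicates a pathway defect, and I'd discard those clones.

The quickest split is to test two strong and two inactive clones alongside parental cells, using your reporter and one targeted by endogenous flamenco piRNAs. If both fail, suspect the cells or assay. If only yours fails, suspect the insertion. Should its structure look correct, sequence small RNAs to see whether it's processed.

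Freeze three validated clones early, and confirm that Piwi knockdown relieves their silencing.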